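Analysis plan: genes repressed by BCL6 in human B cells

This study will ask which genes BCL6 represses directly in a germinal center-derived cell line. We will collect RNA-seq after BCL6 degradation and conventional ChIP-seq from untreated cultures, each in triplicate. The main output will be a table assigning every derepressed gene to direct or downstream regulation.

A simple overlap could misassign genes, because conventional ChIP misses some occupied BCL6 sites. These lie chiefly in closed chromatin, and whether most of them regulate anything is an open question. Our motif search will therefore include closed regions and extend beyond transcription start sites.

Derepressed genes with a promoter peak over a motif will be classed as direct. Before interpreting the rest, we will report the fraction of independently established targets recovered. We will then examine missed targets and motif-bearing responders in a second high-quality ChIP dataset. This comes first because it may close many gaps, although two negatives will not count as proof of no binding.

If established targets remain undetected, we will test unresolved motifs by mutation or, where they contain adjacent pyrimidines, by capture CPD-seq of UV-irradiated cells and naked DNA. A classifier trained on normalized differences at known bound and presumed unbound motifs will score footprints, which must disappear after BCL6 degradation.

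Until resolved, responders with a proximal motif will be tabulated as candidate direct targets.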